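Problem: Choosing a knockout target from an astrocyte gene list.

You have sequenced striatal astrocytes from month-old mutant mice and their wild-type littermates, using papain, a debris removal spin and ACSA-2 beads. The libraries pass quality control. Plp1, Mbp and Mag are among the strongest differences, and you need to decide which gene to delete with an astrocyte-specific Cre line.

Likely cause: These myelin transcripts may come from another cell type. Around a third of an ACSA-2 eluate from juvenile forebrain can be O4-positive oligodendrocyte-lineage cells, leaving only some 60% astrocytes. If that share varies with genotype, myelin genes will look regulated.

Remedy: Postpone breeding and repeat the isolation with an O4 depletion first.

1. Clear debris and red cells, then block Fc receptors for 10 minutes.
2. Add anti-O4 beads at the datasheet dose, refrigerate for 15 minutes and wash.
3. Apply to a rinsed MS column on the magnet. Save everything that runs through, including three 500 µL washes.
4. Only now label the saved cells with ACSA-2 beads and select them.

Verification: Stain each genotype for O4, ACSA-2 and viability. About 85% astrocytes with 6% O4-positive cells is a reasonable but poorly replicated benchmark, so include an undepleted portion for comparison. Residual cells can still put myelin genes atop the list. Commit to such a target only once in situ hybridization clearly shows its RNA inside astrocytes.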